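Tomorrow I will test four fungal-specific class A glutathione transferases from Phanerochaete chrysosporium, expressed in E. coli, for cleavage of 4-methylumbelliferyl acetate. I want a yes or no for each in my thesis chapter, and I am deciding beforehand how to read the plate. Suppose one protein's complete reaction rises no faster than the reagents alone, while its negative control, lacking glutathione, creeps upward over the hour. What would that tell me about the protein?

It could well be an active esterase. These enzymes cleave this substrate without glutathione, at a few to about twenty turnovers per hour. Adding 5 mM glutathione speeds some up and leaves others undetectable, so writing off the creep as a bad control could cost me a true positive.

I need two independent comparisons. Protein without glutathione goes against ester in buffer, and protein with 5 mM glutathione goes against ester plus glutathione. One blank cannot serve both, because glutathione cleaves the ester too. I will use initial slopes from readings taken every minute for an hour.

I will also run a mock purification. If it matches the creep, that points to host esterase. If my protein beats both mock and buffer, that supports real activity.

Why would the signal vanish with glutathione? The two binding sites probably overlap, though a higher background could also hide a weak rate. My verdict does not depend on settling that. A rate clearly above the controls in either condition earns a yes, and a no requires failure in both.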